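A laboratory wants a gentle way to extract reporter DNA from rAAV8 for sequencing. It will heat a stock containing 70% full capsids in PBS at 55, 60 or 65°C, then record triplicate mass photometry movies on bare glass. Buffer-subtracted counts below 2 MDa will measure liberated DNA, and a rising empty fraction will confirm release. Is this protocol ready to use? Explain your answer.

Both measures are indirect, and the treatment can reach each by a second route. Signals collected at a surface may vary with how firmly particles attach, regardless of what they release. Likewise, one population's share of a mixture grows whenever another is selectively lost.

Intact rAAV8 produces broad low-mass counts, probably by repeatedly touching and leaving the glass. Above roughly 60°C the capsids become adherent and this contribution dwindles. The mildest treatment could therefore be credited with a large DNA yield that does not exist. The proposed confirmation is also ambiguous, because 30% of the capsids start empty, and faster aggregation or disintegration of full ones raises that percentage without creating any new empties.

The protocol needs revision. Broad low-mass counts cannot be equated with DNA, and subtracting capsid-free buffer leaves the artifact in place. The laboratory should inspect signed histograms at every temperature and in an unheated control, checking whether the spreads around zero vary with capsid unbinding. It should measure each sample with and without nuclease, accepting a genome-sized peak as free DNA only if digestion removes it. Before attributing a higher empty fraction to ejection, it should either start with verified empty-free material or follow full and empty counts separately against an internal standard, such as spiked pBR322 plasmid on APTES-coated glass.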